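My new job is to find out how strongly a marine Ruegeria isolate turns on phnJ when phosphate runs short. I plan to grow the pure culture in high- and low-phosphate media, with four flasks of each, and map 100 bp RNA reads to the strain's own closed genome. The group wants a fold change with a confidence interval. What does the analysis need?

Short reads and phnJ remind me of the trouble in ocean metagenomes. When reads from a mixed community are searched against protein references, phnJ can come out around ten times as abundant as its required partner phnI. If I were estimating how many cells in seawater carry the pathway, I would want phnI and phnM to agree with it first.

Here, though, the reads come from one strain, and I am mapping them to its complete genome. There are no other organisms to contribute similar fragments, and no relatives missing from the reference. Reads that map uniquely to phnJ measure the transcript I was asked about.

So the ordinary workflow applies. I'll trim and align the reads, count uniquely mapped reads for every gene, and give the raw counts for all eight flasks to DESeq2, with phosphate treatment as the factor. Gene length cancels because I am comparing the same gene between conditions. I'll report the phnJ fold change for low versus high phosphate, along with its confidence interval and adjusted p-value.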